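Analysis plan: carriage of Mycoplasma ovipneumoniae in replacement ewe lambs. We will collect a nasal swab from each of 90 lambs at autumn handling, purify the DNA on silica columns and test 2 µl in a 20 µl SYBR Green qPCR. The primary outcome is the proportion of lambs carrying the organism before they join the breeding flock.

Sheep nasal extracts can remain so inhibitory after column purification that a tenfold dilution reveals several times more positives than undiluted DNA. We will therefore test every extract both neat and at 1:10, scoring amplification with the correct melt peak in either well as positive. Counts of dilution-only and neat-only positives will determine our working dilution. Because even diluted nasal extracts can miss most carriers, they will be reported as detectable shedding. To estimate carriage, we will add nasopharyngeal swabs, which yield more target, less background DNA and less inhibition.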